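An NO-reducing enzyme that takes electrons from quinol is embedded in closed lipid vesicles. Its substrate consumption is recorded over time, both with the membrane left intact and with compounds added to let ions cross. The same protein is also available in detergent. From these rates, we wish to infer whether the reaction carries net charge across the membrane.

The usual approach divides the rate with valinomycin plus protonophore by the untreated rate, but this confounds gradient removal with direct inhibition.

Let U(c) be the gradient-free rate at NO concentration c, and C(c) the coupled rate. We want the respiratory control ratio, R(c) = U(c)/C(c). If the additives multiply enzyme activity by f, we instead obtain

observed ratio = f × U(c)/C(c) = f × R(c).

Thus, if f were two-thirds, a true 1.5 would read 1. Valinomycin can inhibit about this strongly, although its generality is unknown.

In detergent there is no gradient, so R = 1 and the treated/solvent ratio isolates f. Measure it for each additive and their mixture. Since partitioning differs in bilayers, dividing by f is only approximate. It is better to use, alone, a protonophore with f near 1.

The equation also requires equal c. High NO can depress U more than C, so read separate, complete traces at one low concentration, around 5–10 µM.

With donor-generated gradients excluded, R near 2 supports electrogenicity. R near 1 cannot exclude it, since the limiting step may be gradient-insensitive.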